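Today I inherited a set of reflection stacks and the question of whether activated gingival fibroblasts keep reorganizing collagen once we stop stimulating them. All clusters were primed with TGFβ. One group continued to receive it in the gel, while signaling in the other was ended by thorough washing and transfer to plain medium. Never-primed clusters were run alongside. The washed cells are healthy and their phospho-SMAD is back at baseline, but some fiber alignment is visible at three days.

I would distrust leftover remodeling if we had silenced SMAD with a large dose of receptor kinase inhibitor, since LY2109761 at around 20 µM can itself drive remodeling through MEK–ERK. These cells were simply washed and given plain medium, so no such drug is present to titrate.

I will proceed normally, averaging reflection in matched, cell-free regions and comparing the three groups across independent experiments. If washed clusters exceed never-primed ones, I will report that some remodeling persists for three days after added TGFβ is withdrawn.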